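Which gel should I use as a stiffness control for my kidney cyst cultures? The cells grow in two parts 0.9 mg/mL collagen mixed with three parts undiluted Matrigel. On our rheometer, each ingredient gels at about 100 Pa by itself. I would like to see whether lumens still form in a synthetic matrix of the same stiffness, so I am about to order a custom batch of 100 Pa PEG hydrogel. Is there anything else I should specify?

Measure your actual mixture before ordering, because 100 Pa is probably too stiff. With matched ingredients like yours, the modulus tends to hold around 25% Matrigel, then sink below both at 50–75%. You are at 60%, with only 0.36 mg/mL collagen. Thinning both networks and losing fibril connections costs more stiffness than pore filling adds. You might lose about half, although that estimate is unvalidated and depends on your materials. Run three preparations at 37 °C, 1 Hz and 1% strain, and specify their mean storage modulus.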